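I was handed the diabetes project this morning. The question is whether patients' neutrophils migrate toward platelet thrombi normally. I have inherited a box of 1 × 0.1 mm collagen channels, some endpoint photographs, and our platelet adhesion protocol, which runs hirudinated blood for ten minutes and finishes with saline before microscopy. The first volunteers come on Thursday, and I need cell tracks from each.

What will the cells be following? Probably attractants carried downstream from thrombi that are still recruiting platelets. Then the saline has to go, and I cannot pause the pump either. Both make healthy neutrophils slower and directionless, which I might mistake for disease.

I will stain the blood itself with DiOC6 and Hoechst and hold 100 s⁻¹, here 10 µL/min, through ten minutes of growth and twenty of filming. That takes 0.3 mL plus dead volume. I can redraw thrombus outlines as they change. Healthy cells must crawl upstream before I interpret any patient.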